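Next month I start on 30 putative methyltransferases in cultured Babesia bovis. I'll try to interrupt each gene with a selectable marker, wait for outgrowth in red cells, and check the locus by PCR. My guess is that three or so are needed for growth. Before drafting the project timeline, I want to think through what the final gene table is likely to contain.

I should allow for more than three blank rows. A blank only tells me that I recovered no integrant. In P. falciparum blood stages, disruption by selection-linked integration can fail repeatedly for dispensable genes, and most phospholipases that resist it in 3D7 prove dispensable by other methods. I can't borrow that failure rate for Babesia, so I'll check the risk with several targets already known to be dispensable.

If my rate is f, I expect 3 + 27f blanks. Supposing f were 0.2, that would be about eight, of which five would be genes the parasite can spare. I couldn't tell which five, and another empty flask wouldn't tell me either.

Still, eight is a much handier shortlist than thirty. For each, I'll look for a verified knockout elsewhere. Failing that, I need conditional inactivation, proof that it worked, and several cycles of growth beside an uninduced control. Only a halt in proliferation will earn the word "essential".

I'll label the blanks "undetermined" and put time for setting up a conditional system into the schedule now.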